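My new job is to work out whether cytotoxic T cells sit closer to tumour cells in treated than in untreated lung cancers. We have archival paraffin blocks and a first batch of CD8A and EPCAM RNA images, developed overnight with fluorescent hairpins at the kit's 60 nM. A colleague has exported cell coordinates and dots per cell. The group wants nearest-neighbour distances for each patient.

Those distances depend on the cell labels. A false T cell inside a tumour nest contributes a tiny distance, and a night in 60 nM hairpins can supply enough nonspecific dots to create one. I need to settle the staining first.

Cutting the incubation would cost brightness that I need in autofluorescent lung. I'll keep it overnight and try each hairpin at 6 nM, which means 1 µL of each of four 3 µM stocks, separately heated and cooled, in 496 µL of buffer.

That figure comes from one lab's experience, so I can't assume how much it helps. I'll stain neighbouring sections at 6, 20 and 60 nM, with and without probes, and leave hairpins off another to see the tissue's own fluorescence. The lowest concentration that retains known positive cells will go on both patient groups.

Then I'll drop cells that glow in an empty channel, count around nuclei, and draw cutoffs at each distribution's upper tail. Once the calls match the images and CD8A rarely coincides with EPCAM, I'll measure each T cell's distance to its nearest tumour cell and compare patient medians.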